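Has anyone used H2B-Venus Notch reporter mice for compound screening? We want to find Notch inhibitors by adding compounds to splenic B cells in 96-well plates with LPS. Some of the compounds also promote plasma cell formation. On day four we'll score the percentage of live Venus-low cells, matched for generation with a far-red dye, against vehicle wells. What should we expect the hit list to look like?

Best answer: Some of your treatments change what kinds of cell are in the well, and your score averages over those kinds. If a reporter reads differently in different cell states, anything that shifts the mixture will move the score, whether or not it touches the pathway.

In LPS cultures, Venus-low cells become more common as the plasma cell marker CD138 rises, even within one generation. I would therefore suspect that your differentiation promoters will turn up as hits and be mistaken for direct Notch inhibitors. Differentiating cells may dispose of the protein faster, although this hasn't been shown. Compounds could also favor founders that were dim already. About half of marginal zone cells are, despite high levels of the Notch target Hes1, and they appear especially ready to differentiate.

Matching generations isn't enough, because this reporter's brightness reflects more than signaling and dilution. Add CD138 to the panel, and compare compound with vehicle within the same division peak and the same CD138 bin. A hit that merely changes the mixture should largely disappear. Retest the remainder on separately sorted bright and dim founders. Finally, measure Hes1 or Dtx1 as supporting evidence, again in CD138-matched cells, since Notch2 and its target transcripts also fall in normal plasma cells.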